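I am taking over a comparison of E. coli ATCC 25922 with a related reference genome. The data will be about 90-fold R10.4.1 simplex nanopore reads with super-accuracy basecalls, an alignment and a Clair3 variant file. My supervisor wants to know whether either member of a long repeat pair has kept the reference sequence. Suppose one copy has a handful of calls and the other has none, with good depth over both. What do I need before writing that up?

I cannot call the second copy unchanged yet, or treat the first copy's list as complete. In this strain's long, variant-dense repeat pair, Clair3 and most other callers miss real SNPs while getting some neighbouring ones right. Dozens of differences can disappear, probably because reads from one copy align to the other. Good depth is no reassurance, since it says nothing about where the reads originated.

First I need the repeat boundaries. I will align the reference to itself:

`nucmer --maxmatch --nosimplify -p self ref.fa ref.fa`

`show-coords -rTH -I 60 self.delta`

After discarding matches of a region to itself, I can see where each copy ends and unique sequence begins.

Next I will count bases at every position of both copies in the existing alignment, and do the same in nearby single-copy sequence. That gives me the ordinary level of disagreement among reads. The missed sites show mixed bases, so I am looking for mixtures above that level.

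Then comes the step that decides the matter. I will count again, keeping only primary alignments that continue well into unique flanking sequence. A read lying wholly inside the repeat might belong to either copy, whereas a flank gives it an address. I must also inspect coverage by these reads all the way across, because well-supported ends tell me nothing about a thinly covered middle.

If the anchored reads favour another allele, remain mixed or are too few, I will call the reads again with Medaka, choosing the model that matches our basecaller. Medaka recovers the missed variants in this pair. An assembly spanning the copy and both flanks would also give me its sequence.

I will write "identical" only for a copy that ample anchored reads cover from end to end, matching the reference as uniformly as single-copy reads do. Any other copy goes to Medaka and stays "unresolved" in my write-up until its sequence is settled.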